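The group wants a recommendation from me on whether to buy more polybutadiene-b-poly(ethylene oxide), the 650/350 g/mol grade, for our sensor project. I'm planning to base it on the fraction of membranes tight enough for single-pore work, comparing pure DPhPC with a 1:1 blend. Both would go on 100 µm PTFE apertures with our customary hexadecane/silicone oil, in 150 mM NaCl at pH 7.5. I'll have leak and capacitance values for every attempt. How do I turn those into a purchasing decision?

Leak readings from this blend depend on the aperture's pretreatment. With our mixed oil, the hybrid leaks while DPhPC seals, so my comparison could reject a usable polymer. Both seal with 4% v/v hexadecane in pentane, without silicone. I don't need to resolve whether silicone or scant hexadecane is at fault to use that fix. I'll give clean films in both groups one drop, wait two minutes, and count membranes leaking below about 0.1 nS, excluding oil plugs by capacitance. I'll base the purchase on those yields.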